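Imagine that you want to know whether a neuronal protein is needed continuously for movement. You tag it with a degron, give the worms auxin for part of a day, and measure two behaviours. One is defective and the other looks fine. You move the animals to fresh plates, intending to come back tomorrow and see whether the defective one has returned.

A specialist notices how far both behaviours lie downstream of that protein. Each can carry on for hours without it, for a time that depends on the behaviour and the life stage. Meanwhile, the protein can stay low well after the move. Tomorrow, then, the healthy behaviour may be failing while the defective one mends. So first find each onset under continuous auxin, at your chosen stage. Compare those delays with the entire time protein stays low, and test both behaviours against same-age controls at removal and on the next two days.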